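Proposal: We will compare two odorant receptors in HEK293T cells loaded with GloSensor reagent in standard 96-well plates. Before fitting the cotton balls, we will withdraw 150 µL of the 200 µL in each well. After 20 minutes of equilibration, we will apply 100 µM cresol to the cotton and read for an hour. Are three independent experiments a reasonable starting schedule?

Review: Three quarters of the liquid around a living sensor is being removed, which made me pause. Easing a stimulus's passage in this way can cost more than it gains if too little remains to support the cells. In this assay, going down to 20 µL sacrifices about two thirds of the peak, probably through drying, osmotic stress or substrate loss. Replication would not restore that signal.

That penalty, however, depends on what is left behind. Your withdrawal leaves 50 µL, the recommended starting volume, and leaves it for both receptors alike.

Schedule the three experiments as proposed. Put both receptors on each plate, subtract their unstimulated wells at each time point, and compare peaks with the experiment as the unit of replication. Keep the withdrawal step as written, with 50 µL remaining throughout.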